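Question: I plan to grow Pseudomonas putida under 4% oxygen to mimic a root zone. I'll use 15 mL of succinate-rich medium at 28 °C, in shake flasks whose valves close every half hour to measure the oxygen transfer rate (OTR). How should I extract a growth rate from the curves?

Best answer: Your cells will be consuming a thin reserve whose level also drives its delivery. In such arrangements, rising demand weakens supply, so a limit can arrive by degrees.

Your headspace holds about a fifth as much oxygen as air, and can sag both during closures and across cycles. This probably helps explain why methanotrophs on lean gas bend towards their plateau for hours. I'd suspect the same of your strain, in which case fitting the whole rise would underestimate growth.

So allow for a broad shoulder instead of the corner familiar from air. Plot ln(OTR) against time and take the slope of the straight part only, even if it ends hours before the plateau. Inspect the raw oxygen trace for dips and drift. Add 5 and 10 mL fills too: if transfer causes the bend, they should bend later and plateau higher than your 15 mL flask.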